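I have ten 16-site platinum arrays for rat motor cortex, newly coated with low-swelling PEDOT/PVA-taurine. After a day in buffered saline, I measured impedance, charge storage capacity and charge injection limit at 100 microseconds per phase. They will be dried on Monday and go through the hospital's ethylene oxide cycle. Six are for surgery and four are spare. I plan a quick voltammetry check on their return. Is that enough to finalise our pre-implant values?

Keeping the fresh values after a reassuring voltammogram is common, but it can hide a fall in injection limit. Expect such a fall after drying and ethylene oxide, despite the cool cycle and covalently bound dopant.

Send two spares with the surgical arrays, and only dry the other two. After aeration, rehydrate all four for 24 hours and repeat your whole measurement set, above all the pulse test.

Use your 100 microsecond charge-balanced biphasic pulses. Deduct the instantaneous access step from the voltage at the cathodic phase's end, and find the current at which the result is −0.6 V versus Ag/AgCl. That current in amperes, times 0.0001 seconds, over geometric area in cm², gives the limit in C/cm².

Average each array's sites and divide by its earlier mean. Take your pre-implant values from the sterilised pair, treating tolerances as provisional with so few devices. The dried pair helps separate the two treatments, which the scant existing evidence does not do. In cortex, verify polarisation again at your experimental pulse width.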